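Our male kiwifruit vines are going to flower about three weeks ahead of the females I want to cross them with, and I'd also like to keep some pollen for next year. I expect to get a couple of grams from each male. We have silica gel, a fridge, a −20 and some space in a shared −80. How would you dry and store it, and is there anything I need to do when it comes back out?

Dry it over silica gel and freeze it in single-use portions, using the −20 for this season and the −80 for next year. Kiwifruit pollen stores well, and the −20 will usually hold it for a year too, so keep a backup there.

1. Pick flowers just before they open, rub off the anthers and spread them thinly on paper at 25 to 28 °C for 12 to 24 hours, until they shed.
2. Sieve the pollen, then dry it in open dishes in a sealed box of fresh silica gel in the fridge for about 24 hours.
3. Put 50 to 100 mg in each screw-cap tube, label by male, and freeze in a sealed container with more gel.
4. To use it, let a tube warm for 20 to 30 minutes before opening, since condensation damages dry pollen.
5. Rehydrate it for 30 to 60 minutes in a box with damp paper, without touching the water, and use it that day.

Test germination before freezing and before crossing, using 10% sucrose with 100 mg/L boric acid for 3 to 4 hours at about 25 °C. Always rehydrate first, or good pollen can look dead. If germination has dropped, apply more and pollinate on two successive days. Bag the female flowers before they open and again after pollinating.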